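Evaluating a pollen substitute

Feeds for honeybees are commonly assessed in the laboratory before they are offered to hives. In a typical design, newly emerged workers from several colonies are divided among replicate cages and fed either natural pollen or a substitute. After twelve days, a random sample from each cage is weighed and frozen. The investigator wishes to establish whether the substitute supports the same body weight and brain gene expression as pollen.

Equal age does not ensure equal maturity. Within about eight days, some caged workers become forager-like, with lighter bodies, shrunken hypopharyngeal glands and altered expression of hundreds of brain genes. Their share varies widely among cages, so a simple comparison of diets mixes nutrition with maturation.

Each bee should therefore be classified before brains are selected. Its gutted, unwashed abdomen is extracted in hexane for ten minutes, and the concentrated extract is analyzed by gas chromatography–mass spectrometry. Each cuticular hydrocarbon peak is divided by the total hydrocarbon area. Profiles are grouped by Ward's method on Euclidean distances and labeled using nurses and pollen foragers from the source hives. Weights and blind gland scores provide supporting evidence, although diet also affects both.

Because nutrition can itself alter maturation, state is next tested against diet in a binomial mixed model, with cage nested in colony as random effects. If diet shifts state, brains are chosen randomly and results are reported with and without adjustment, since adjustment removes part of the feed's effect. Otherwise, states are balanced between diets, and expression is modeled on diet, state and batch with the same random effects.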